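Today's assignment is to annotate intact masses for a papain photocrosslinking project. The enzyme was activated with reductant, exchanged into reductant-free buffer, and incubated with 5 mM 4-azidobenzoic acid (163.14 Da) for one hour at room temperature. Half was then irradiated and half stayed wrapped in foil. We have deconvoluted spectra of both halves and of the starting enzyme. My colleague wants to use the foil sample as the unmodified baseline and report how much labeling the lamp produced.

Foil stops photochemistry, but it does nothing about papain's catalytic thiol. A cysteine that reactive may attack a millimolar aryl azide within the hour, in the dark and with neither copper nor alkyne present. The product is a sulfenamide, and nitrogen is expelled.

Its shift would be 163.14 − 28.01 = +135.13 Da. Awkwardly, photolabeling also loses nitrogen and gives the same shift, so mass alone cannot credit the lamp.

I will use the starting enzyme as my reference and search both halves at 0, +135.13 and −32.06 Da. The last is sulfur loss, distinct from dehydroalanine at −34.08 Da, and I need to reprocess if the window excludes it. It might be adduct that fragmented in the instrument. If it drops while +135 rises under milder ionization, counting only +135 would underestimate the reaction.

Next I need dark incubations with solvent alone and with the cysteine blocked beforehand. Neither should give these peaks. I am extrapolating from limited evidence with a different protein and azide, so I will follow the dark reaction over time before quoting any light-dependent yield.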